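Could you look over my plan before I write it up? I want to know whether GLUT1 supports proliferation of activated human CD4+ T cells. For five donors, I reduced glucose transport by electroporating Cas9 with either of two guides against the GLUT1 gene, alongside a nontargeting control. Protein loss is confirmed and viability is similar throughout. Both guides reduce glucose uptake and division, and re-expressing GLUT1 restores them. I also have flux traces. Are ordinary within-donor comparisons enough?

Yes, go ahead with the within-donor comparisons. Average the technical replicates, calculate a division index for each condition, and compare each guide with the nontargeting control and with its rescue. Report paired differences with confidence intervals, adjusting for multiple comparisons, and show uptake and viability alongside them.

Extra work is needed when transport is blocked with a small molecule. WZB117, for instance, can suppress oxygen consumption in this cell type at 1 µM, far below the roughly 100 µM that abolishes glycolysis, and may have no selective concentration. Not every lab sees the same pattern, so if you ever use such a drug, check both rates over a full dose series.

You removed the transporter genetically, which leaves no drug to disturb respiration and no dose to titrate. Agreement between two guides, together with the rescue, also addresses unintended editing. If your traces show a respiratory change that the rescue reverses, treat it as a consequence of losing GLUT1. Provided the paired estimates bear it out, conclude that GLUT1 supports proliferation in your cultures.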